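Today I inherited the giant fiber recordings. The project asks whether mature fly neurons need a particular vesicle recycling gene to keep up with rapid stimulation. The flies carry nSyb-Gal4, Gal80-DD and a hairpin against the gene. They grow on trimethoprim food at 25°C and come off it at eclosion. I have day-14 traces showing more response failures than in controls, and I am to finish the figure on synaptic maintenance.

These synapses may never have formed properly. At 25°C, trimethoprim-stabilized Gal80-DD leaves considerable Gal4 activity, so the hairpin was probably active during development. I will repeat both crosses on 1 mM trimethoprim at 18°C through pupation, then transfer new adults to plain food at 25°C. Day-1 climbing and recordings should match control RNAi, and I will inspect larval and day-1 synapses too, since normal eclosion or a dark reporter can hide leak. Only a deficit that develops after a normal start supports a role in maintenance.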